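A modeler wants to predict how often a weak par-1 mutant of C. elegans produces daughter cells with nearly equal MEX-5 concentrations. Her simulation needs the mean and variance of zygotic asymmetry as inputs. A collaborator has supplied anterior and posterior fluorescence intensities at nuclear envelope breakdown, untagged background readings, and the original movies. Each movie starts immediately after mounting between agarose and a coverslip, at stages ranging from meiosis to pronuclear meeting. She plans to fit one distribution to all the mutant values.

Each intensity is signal plus background B, so the anterior and posterior readings give the asymmetry R = (A − B)/(P − B).

Write R = G + D, where G is the ratio an undisturbed embryo would reach and D is the change caused by mounting. Then:

Mean(R) = Mean(G) + Mean(D)

Var(R) = Var(G) + Var(D) + 2 Cov(G, D)

The simulation needs G, but a pooled fit includes D and can misjudge the nearly symmetric tail. Wild type cannot supply a correction, because it generally tolerates the compression that can disturb a weak mutant during polarity establishment.

Since D has no known size or sign, choose embryos for which it should be near zero, namely those that polarized in the mother. Inspect each first frame without fluorescence, and retain only zygotes already at maternal pronuclear migration or beyond. Exclude uncertain cases, even with two pronuclei visible. Fit the retained ratios, collecting more if necessary.

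That D becomes negligible is an assumption drawn from one par-1 mutant. Plot R against mounting stage. If the earliest retained embryos differ in center or spread, tighten the cutoff and confirm with new embryos.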